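Phosphate crosses mouse intestine both between cells and through carrier proteins. At low millimolar concentrations the carriers are saturated but still contribute substantially, so calling the entire flow diffusion exaggerates how leaky the tissue is.

Similarly, when bacteria are sequenced amid mammalian DNA, reads left after removing host matches still include host repeats. Counting them all exaggerates bacterial coverage. In each case, one source gets credit for a mixed total. Our imaging users should remember this when planning jobs like the following.

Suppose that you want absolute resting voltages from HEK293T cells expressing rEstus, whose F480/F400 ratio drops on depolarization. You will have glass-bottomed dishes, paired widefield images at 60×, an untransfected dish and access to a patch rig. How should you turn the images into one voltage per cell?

Reducing a cell to one number means deciding which sources get added together. Surface sensor is your diffusion or your bacterial DNA, and internal sensor is the unwanted addition. Probably because it sits in acidic compartments, it can be bright at 400 nm even where 480 nm shows nothing. Including it makes cells appear depolarized by varying amounts.

Here you can separate the sources by position, whereas subtracting the sensor-free dish leaves both. We recommend a band matching the visible rim at 480 nm, excluding stretches that touch internal 400 nm spots. Average exactly those pixels in each channel, subtract each background and divide. Calibrate on voltage-clamped cells with the same selection rule, optics and buffered pH.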